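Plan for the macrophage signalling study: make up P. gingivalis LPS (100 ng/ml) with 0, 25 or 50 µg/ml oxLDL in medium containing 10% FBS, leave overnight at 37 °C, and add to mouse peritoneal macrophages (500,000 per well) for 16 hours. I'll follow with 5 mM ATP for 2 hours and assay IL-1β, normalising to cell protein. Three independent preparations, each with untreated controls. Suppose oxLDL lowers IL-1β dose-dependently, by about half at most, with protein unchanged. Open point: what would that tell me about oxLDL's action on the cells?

The step I would look at hardest is the overnight incubation. Premixing works for agents that stay independent in solution, so that every well receives the same effective stimulus. LPS, however, is an amphiphile that partitions into lipoproteins, where its lipid A is hidden from receptors. Serum supplies LPS-binding protein, soluble CD14 and lipid transfer activity that promote this, and hours at 37 °C give it ample time.

The amounts make this a serious concern. You have a 250- to 500-fold mass excess of oxLDL over LPS. FBS contributes some lipoprotein to every well, but your addition is substantial beside that and rises with the dose. Oxidised phospholipids can also compete with LPS for its binding proteins. Unless 100 ng/ml is well above saturation, which is doubtful for this relatively weak LPS, losing part of it could readily halve IL-1β. Less priming means less pro-IL-1β for ATP to release, with cell protein unchanged. That steady protein argues against major cell loss, but says nothing about the stimulus delivered.

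The result would therefore show that the oxLDL mixture primes less IL-1β release, without establishing any action of oxLDL on the cells. The likeliest explanation is that some LPS was neutralised before reaching them. To separate the two, treat cells with oxLDL, wash, and then add fresh LPS. Compare that with your overnight mixture and with LPS and oxLDL incubated separately and combined at dosing, including native LDL as a control. Suppression that survives washing and also appears with a non-lipid priming stimulus, such as TNF, would support a cellular effect.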